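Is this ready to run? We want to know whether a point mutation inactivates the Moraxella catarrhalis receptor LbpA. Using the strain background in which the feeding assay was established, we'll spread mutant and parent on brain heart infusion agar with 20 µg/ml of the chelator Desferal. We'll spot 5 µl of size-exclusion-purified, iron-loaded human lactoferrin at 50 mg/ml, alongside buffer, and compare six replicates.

Best answer: You're altering one uptake route and measuring only growth, a design that can hide a defect if the cells have another adequate supply. That happens with transferrin on these very plates. The background stays clear, yet a mutant lacking its receptor, TbpA, grows normally, probably because some iron comes loose and other transporters take it up.

Such masking needs enough iron to arrive without the receptor, and your protein is lactoferrin, which holds iron more tightly. In this strain and medium, growth on it already requires LbpA at 20 µg/ml, so an inactive receptor will show as failure to grow.

Go ahead at 20 µg/ml, with an LbpA deletion alongside as the routine negative control. Use log-phase cells without prior iron starvation, resuspend each patch in 1 ml of buffered saline, and compare OD600.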